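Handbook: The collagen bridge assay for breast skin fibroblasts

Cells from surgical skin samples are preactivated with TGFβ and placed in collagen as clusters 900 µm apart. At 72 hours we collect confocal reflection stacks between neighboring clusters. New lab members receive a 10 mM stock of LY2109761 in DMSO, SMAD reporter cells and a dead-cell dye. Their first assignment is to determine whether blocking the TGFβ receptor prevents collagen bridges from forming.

1. Establish the assay window with vehicle and TGFβ gels. Average reflection through the stack in a fixed, cell-free region between clusters. Preactivated cells can retain their markers yet need continued stimulation to form strong bridges.

2. Prepare 0.25, 0.74, 2.2, 6.7 and 20 µM inhibitor, bringing all wells to 0.2% DMSO, and add it 90 minutes before TGFβ. Never substitute one generous dose. Expect little effect below 1 µM, suppression at a few micromolar and possible loss of all suppression at 20 µM. When space is short, use about 2 and 5 µM. The upturn is too poorly located to assume that 10 µM is safe.

3. Give a second set of gels inhibitor alone, and never omit the highest dose. At 20 µM this compound can generate remodeling through MEK–ERK without added TGFβ. The reporter stays dark and the cells stay healthy, so you need these gels to see whether the drug lifts remodeling above vehicle.

4. Convert the readings to inhibition with (T − D)/(T − C). Here T is the TGFβ reading, D is TGFβ with inhibitor and C is vehicle. Read the values in dose order first, because a standard sigmoid cannot represent a U-shaped response.

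5. Blot for phosphorylated and total ERK alongside the reporter and dye. Your working dose is the lowest that shuts off SMAD and suppresses bridges without raising the ERK ratio or killing cells. The reporter alone cannot distinguish a useful dose from an excessive one.

6. If bridges persist at a high dose, dilute the drug before concluding that the receptor is dispensable. Then check whether a nontoxic dose of the MEK inhibitor PD0325901 removes them. It blocks TGFβ-induced bridges too, so only steps 2 and 3 identify their source.

7. Repeat the titration whenever the donor, inhibitor or feeding schedule changes. These ranges rest on few experiments, the ERK evidence comes from 2D culture, and the likely off-target action remains unidentified.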